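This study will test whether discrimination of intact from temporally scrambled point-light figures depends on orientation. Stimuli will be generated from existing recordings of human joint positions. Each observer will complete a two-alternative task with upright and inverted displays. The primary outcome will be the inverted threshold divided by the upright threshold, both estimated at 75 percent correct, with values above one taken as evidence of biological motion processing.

These thresholds arise from comparing two animations, probably by how human each looks. Displacing complete limbs in time preserves their internal motion and yields ratios near one, even when biological motion is perceived. The primary ratio will therefore come from figures desynchronized within limbs. One set of three offsets will serve all limbs, randomly permuted across each limb's three joints. We anticipate a ratio of approximately two. Because this contrast is untested for single figures, walking and continuously visible dots, we will pilot both schemes before using such stimuli.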